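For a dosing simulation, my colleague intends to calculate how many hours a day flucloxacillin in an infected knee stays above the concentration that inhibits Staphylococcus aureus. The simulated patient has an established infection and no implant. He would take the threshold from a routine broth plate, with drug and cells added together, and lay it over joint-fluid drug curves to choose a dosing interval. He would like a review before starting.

Review: The interval depends on a threshold that could be too low. S. aureus can need many times more antibiotic in bovine joint fluid than in broth, especially when dosed late. With shaking, it forms microscopic aggregates there and, within hours, visible clumps. Both occur in infected joints. Because the effect varies from lab to lab, he should measure it with his own isolate, drug and fluid. He should time dosing by measured aggregate size, test both sizes at equal loads, and run the simulation with each resulting threshold.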